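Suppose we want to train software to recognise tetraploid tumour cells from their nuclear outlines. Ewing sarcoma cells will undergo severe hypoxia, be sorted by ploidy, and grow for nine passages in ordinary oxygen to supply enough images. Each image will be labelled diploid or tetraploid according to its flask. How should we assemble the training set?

Each label records a cell's ancestry at sorting, while its image comes nine passages later. Final size equals starting size plus intervening change. In one Ewing line, that change, whose cause is unknown, makes exposed diploid nuclei resemble tetraploid ones after 6–10 passages, while unexposed diploids stay put. Both training classes would then contain enlarged nuclei.

It follows that you should calculate late minus post-sort area for every fraction in your line, using passage-matched, never-hypoxic diploids as the reference. If that reference holds and the exposed diploids enlarge, exclude them from the diploid class.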